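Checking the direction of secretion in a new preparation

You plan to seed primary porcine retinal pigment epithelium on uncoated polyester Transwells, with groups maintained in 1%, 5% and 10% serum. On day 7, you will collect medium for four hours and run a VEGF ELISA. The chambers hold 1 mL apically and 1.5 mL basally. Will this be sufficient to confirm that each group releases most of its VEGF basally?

Yes. The ordinary assay suits these cultures. Trouble with the four-hour ratio arises when it is used to judge membrane polarity at day 28. By then, porcine cells in 10% serum show little bias on laminin and an apical bias on poly-D-lysine, although their bestrophin-1 is correctly basolateral. Even uncoated inserts sometimes lose the basal excess at that age. Yours will be uncoated and only a week old, and such cultures show basal bias within four hours at all three of your serum levels.

Proceed as follows.

1. Inspect each insert for a continuous cell layer, since gaps allow the two media to mix.

2. Remove the old medium from both sides. Add 1 mL of warm medium above and 1.5 mL below, using that group's serum level in both chambers. Save some unused medium as a blank.

3. Incubate for four hours, staggering the start times if needed so that every insert gets the same interval.

4. Collect each chamber into its own tube without touching the cells. Spin out debris, and either assay promptly or freeze the samples.

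5. Run both samples from each insert on the same plate, using an ELISA that recognizes porcine VEGF. Correct for the blank and for any dilution.

6. Calculate (basal concentration × 1.5 mL) ÷ (apical concentration × 1 mL). If you were to read 200 pg/mL below and 150 pg/mL above, the amounts would be 300 pg and 150 pg, giving a ratio of two. Concentrations alone would understate the bias.

7. Summarize the ratios separately for each serum group, showing the individual inserts.

This question calls for neither sectioning nor a longer collection. Where a group's ratios lie consistently above one, record mainly basal secretion at day 7 and continue with the experiment.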